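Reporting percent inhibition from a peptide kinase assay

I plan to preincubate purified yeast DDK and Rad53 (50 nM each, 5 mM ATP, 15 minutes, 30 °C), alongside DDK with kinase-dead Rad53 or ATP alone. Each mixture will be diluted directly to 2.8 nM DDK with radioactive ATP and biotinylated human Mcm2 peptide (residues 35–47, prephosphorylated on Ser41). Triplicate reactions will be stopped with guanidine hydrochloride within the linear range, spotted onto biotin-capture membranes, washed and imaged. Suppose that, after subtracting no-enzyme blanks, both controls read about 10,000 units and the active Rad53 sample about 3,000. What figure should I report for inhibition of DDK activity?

Within the linear range, blank-subtracted signal is proportional to the rate of peptide phosphorylation. Dilution carries about 0.28 mM unlabelled ATP into every reaction, so its effect on specific radioactivity cancels. The agreement between your two controls shows that Rad53 protein alone has no appreciable effect and that inhibition requires its kinase activity.

About 2.8 nM Rad53 also comes along, and any phosphate it put on the peptide would be credited to DDK. The kinase-dead control would not reveal this. However, Rad53 would have to contribute 1,000 units, a tenth of the uninhibited DDK rate at the same enzyme concentration, to move the result from 70% to 80%. This short peptide is tailored to DDK, with phosphorylated Ser41 directing it to Ser40, and it lacks the upstream basic residues that checkpoint kinases of the Rad53 family tend to favour. A contribution that large is unlikely, and any smaller one would only make your figure slightly conservative. Autophosphorylated Rad53 has no biotin and should wash off the membrane.

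The remaining activity is therefore 3,000 divided by 10,000, or 30% of control. Normalise to the kinase-dead sample, show the ATP-only control beside it, and calculate the error from the triplicates of both sample and control.

Report about 70% inhibition of DDK peptide kinase activity after preincubation with active Rad53.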